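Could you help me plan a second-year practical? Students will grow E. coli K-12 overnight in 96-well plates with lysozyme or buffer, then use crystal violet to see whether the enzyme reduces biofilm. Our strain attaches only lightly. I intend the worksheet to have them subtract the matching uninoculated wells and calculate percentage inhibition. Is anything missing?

Have students inspect the raw absorbances before subtracting. With PLL lectins and weakly attaching Photorhabdus, sterile protein wells stain more than treated cultures, possibly through dye binding to plastic. Subtraction then gives negative biofilm and can mimic inhibition. To check for this with lysozyme, run cultures and sterile medium, each with enzyme or buffer, in triplicate on one plate. Put this instruction on the worksheet: "If either sterile group clearly exceeds its culture, skip the subtraction, compare staining in lysozyme and buffer cultures directly, and graph the sterile wells alongside."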